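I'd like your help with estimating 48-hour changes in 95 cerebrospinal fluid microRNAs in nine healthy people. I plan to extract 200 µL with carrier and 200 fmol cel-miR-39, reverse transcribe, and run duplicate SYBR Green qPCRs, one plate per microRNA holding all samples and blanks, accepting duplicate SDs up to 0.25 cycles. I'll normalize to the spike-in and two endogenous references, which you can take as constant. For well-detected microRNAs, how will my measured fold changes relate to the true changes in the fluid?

Your measured fold changes should track the true ones, with modest scatter and no systematic push up or down.

A bad run or handling slip could in principle make a stable microRNA appear to move, but it would have to affect a person's two samples differently. Both sit on the same plate, so shifts from master mix, cycling or threshold placement cancel in the comparison, as they do on the reference plates. A pipetting mistake in one well will usually fail your duplicate criterion, and the blanks reveal reagent contamination. Differences in overall extraction and reverse transcription yield are largely removed by the spike-in and constant references.

What remains is ordinary imprecision. Even at your limit of 0.25 cycles, a difference between duplicate means has a standard error of about 0.25 cycles, roughly 20%, with somewhat more added by preparation and normalization. With amplification efficiency near 100%, use 2^−ΔΔCt. A true doubling should read close to twofold, and an unchanged microRNA should usually fall between roughly 0.7 and 1.4.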